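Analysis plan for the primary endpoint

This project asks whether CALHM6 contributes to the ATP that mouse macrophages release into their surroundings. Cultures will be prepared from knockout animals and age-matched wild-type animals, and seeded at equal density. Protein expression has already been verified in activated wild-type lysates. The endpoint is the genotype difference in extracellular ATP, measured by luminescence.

The customary CALHM1 assay, brief calcium withdrawal, misses even strongly expressed CALHM6, probably because the protein stays intracellular until recruited. We will instead accumulate ATP for three hours at 37°C in unchanged, calcium-containing medium with 50 µg/ml poly(I:C) and 100 ng/ml LPS. All wells, including unstimulated controls, will contain 1 mM ARL 67156 throughout to preserve ATP. The endpoint will be the stimulation-induced rise in wild type minus that in knockout. Because support for this timing is limited, we will check it in a pilot, with LDH measured to detect lysis.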